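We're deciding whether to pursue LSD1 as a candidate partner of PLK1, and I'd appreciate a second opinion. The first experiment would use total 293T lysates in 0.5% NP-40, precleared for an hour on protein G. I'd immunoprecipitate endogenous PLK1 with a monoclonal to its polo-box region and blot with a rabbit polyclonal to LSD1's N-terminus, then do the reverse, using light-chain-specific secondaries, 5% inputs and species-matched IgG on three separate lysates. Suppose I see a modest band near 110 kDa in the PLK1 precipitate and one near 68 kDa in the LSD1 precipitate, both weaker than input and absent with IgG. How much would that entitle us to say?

My first question is whether each antibody could capture the other protein directly, which control IgG wouldn't reveal. To explain both directions, two independent antibodies against unrelated sequences would each have to recognise precisely the other target. That seems unlikely. The bands also fit the expected migration of LSD1 and PLK1, well clear of the light chains the secondaries detect.

Next I wonder whether these proteins suit the method. Co-immunoprecipitation assumes soluble complexes, and LSD1 is a chromatin protein, so DNA fragments could bridge it to an unrelated neighbour. However, in a cleared 0.5% NP-40 lysate without sonication, most bulk chromatin pellets, and PLK1 isn't a general DNA-binding protein. Bridging would have to supply most of both signals to overturn the reading, which I doubt here. A nuclease or ethidium bromide condition would be a cheap follow-up.

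The modest bands are what I'd expect. If the lanes are directly comparable, they represent less than 5% recovery, which is reasonable for a kinase that peaks in mitosis, sampled in asynchronous cells where both proteins have many other partners.

I'd say that endogenous PLK1 and LSD1 reproducibly and reciprocally co-immunoprecipitate from 293T lysates, consistent with a fraction of each sharing a complex. That is enough to pursue LSD1 as a candidate partner. It doesn't yet establish direct binding, phosphorylation or function in intact cells. I'd next compare mitotic with asynchronous cells, confirm band identity by knockdown, and test binding with purified proteins.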